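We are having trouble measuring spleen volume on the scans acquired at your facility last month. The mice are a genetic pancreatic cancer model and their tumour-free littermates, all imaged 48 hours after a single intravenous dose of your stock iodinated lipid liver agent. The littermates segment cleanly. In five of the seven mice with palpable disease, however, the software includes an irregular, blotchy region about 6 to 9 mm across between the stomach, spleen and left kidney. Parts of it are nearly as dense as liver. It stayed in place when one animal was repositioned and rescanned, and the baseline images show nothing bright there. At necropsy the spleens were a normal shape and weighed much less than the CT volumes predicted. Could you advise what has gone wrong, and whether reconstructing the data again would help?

The software is most likely counting tumour in the pancreatic tail as spleen. Although sold for liver imaging, the iodinated lipid Fenestra LC accumulates slowly in spontaneous pancreatic tumours, making patches as bright as liver by 24 hours and persisting for days. Other lipid agents may differ, but such uptake fits the location, baseline scans and necropsies. Excreted contrast in bowel is less likely, and would follow a continuous loop across slices.

Reconstructing again is unlikely to help, because the iodine is really there. Instead, outline the smooth, uniform spleen manually every few slices, interpolate, and exclude the blotchy region. Check the volumes against spleen weights, allowing roughly 1 mg per cubic millimetre and some blood loss at necropsy. Your necropsy notes or histology should confirm whether tumour occupied that site.

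For the next cohort, pilot a scan two to four hours after injection, when tumour accumulation should be lower, or measure the spleen by ultrasound.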